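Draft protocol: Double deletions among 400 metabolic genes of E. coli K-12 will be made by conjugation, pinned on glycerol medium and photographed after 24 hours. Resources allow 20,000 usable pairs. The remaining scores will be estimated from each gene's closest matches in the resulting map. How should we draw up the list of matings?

Comments: Three quarters of this map will be blank, yet it must reveal which genes behave alike. Any such comparison needs observations in common, and these vanish quickly under random sampling: halve the coverage and only a quarter remain. Chance resemblances then probably displace real ones.

Scattered matings would give two genes about 25 common partners, so estimates could blur pathways together. The same budget could give all genes about 52.

With at least half of a yeast map missing, complete profiles for a random panel can predict better than scattered pairs. Findings vary between laboratories, and transfer to bacteria needs testing, so proceed as follows.

1. Repeatedly mask a comparable dense bacterial map to 25% coverage under each design. Continue with a panel if it recovers the hidden scores better.
2. Draw 52 genes at random and pair each with all 399 others, making 19,422 distinct pairs.
3. Assign the remaining 578 to random pairs outside the panel.
4. Keep those scores out of all similarity and prediction calculations, and correlate them with their imputed values.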